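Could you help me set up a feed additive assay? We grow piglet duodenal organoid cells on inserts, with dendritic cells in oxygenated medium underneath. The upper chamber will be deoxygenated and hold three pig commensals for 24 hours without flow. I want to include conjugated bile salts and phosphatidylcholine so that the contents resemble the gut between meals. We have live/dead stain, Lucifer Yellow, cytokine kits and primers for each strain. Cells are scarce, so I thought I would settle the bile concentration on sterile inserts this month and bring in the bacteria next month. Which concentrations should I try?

Bring the bacteria in now, and choose the concentration from inserts that contain everything. Under apical hypoxia, fasting levels of bile can kill a sterile monolayer, while commensals without bile can overgrow and break it. Together they can leave it intact, so your sterile series could rule out the very dose you need.

1. Use the dendritic cells, intended inoculum and final oxygen conditions in the first pilot.
2. Run 0, 2, 4 and 8 mM bile salts, at 4:1 with phosphatidylcholine, each with and without bacteria and in replicate. Add sterile 0 and 4 mM inserts in air to reveal the effect of oxygen.
3. At 24 hours, do live/dead staining and measure Lucifer Yellow permeability as basal volume × basal concentration / (area × time × apical concentration). A dead sheet can look normal by brightfield.
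4. Measure basal cytokines, and quantify each strain by viability qPCR. Check that any damaged co-culture really received live bacteria, since a failed inoculation leaves bile unopposed.
5. Compare inserts containing both bile and bacteria with hypoxic inserts containing neither, setting pass margins from replicate variation. Bile-only and bacteria-only inserts help explain the outcome, but they are allowed to fail.
6. Take the passing dose closest to the fasted level. That is about 4 mM in humans, so check the appropriate value for your piglets. Do not halve it untested, because less bile may allow overgrowth. Accept the decline of a sensitive strain unless the assay needs it.

Protection has a ceiling, so expect damage around 12 mM even with bacteria. If you need high doses, try thickening the mucus by air–liquid interface culture with vasoactive intestinal peptide, then titrate again.

The evidence is narrow and the mechanism unknown, so let this pilot establish whether your pig cells behave this way. Repeat it for each animal and community.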